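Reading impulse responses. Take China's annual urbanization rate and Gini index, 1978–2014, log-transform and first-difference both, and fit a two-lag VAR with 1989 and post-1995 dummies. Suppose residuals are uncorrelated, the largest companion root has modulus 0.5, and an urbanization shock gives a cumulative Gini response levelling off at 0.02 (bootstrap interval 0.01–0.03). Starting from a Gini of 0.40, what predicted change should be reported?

A VAR in log differences models growth rates, so its cumulative impulse response gives the change in the log level. Trending series can produce spurious links if differencing leaves them non-stationary, but that would show up as a root near one. Here the largest is 0.5, so disturbances to growth roughly halve each year, and the residuals are uncorrelated. The response can therefore be converted directly: 0.40 × exp(0.02) ≈ 0.408. Report a predicted long-run rise of about 2%, or 0.008 Gini units, relative to the path without the shock. The bootstrap interval corresponds to a rise of 0.004–0.012, giving a Gini of 0.404–0.412 for a shock of the size specified.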